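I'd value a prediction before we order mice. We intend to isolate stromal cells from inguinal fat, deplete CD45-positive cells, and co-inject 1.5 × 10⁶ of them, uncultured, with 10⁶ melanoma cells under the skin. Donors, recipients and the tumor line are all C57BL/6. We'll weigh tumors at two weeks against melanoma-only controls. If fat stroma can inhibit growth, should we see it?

Most people would first fear rejection of the donor cells, but your strains are matched.

I'd look harder at letting one sizeable dose speak for all doses. More cells don't guarantee more activity, and if the response turns downward, a negative result may just mean that you overshot.

Your ratio of 1.5 lies where fresh marrow stroma can be nearly or wholly ineffective. Those cells can inhibit melanoma well at 0.1 per tumor cell, weakly at 1, and undetectably at 2. You could therefore miss a real property of fat stroma. I can't say that you will, because the cause is unknown, laboratories get mixed results, and fat is a different source.

Settle it with a titration. Give every mouse 10⁶ melanoma cells, with 0, 10⁵, 10⁶ or 2 × 10⁶ stromal cells, about twelve mice apiece. If fat resembles marrow, the 10⁵ group should have the smallest tumors. Should you run your original design first and see nothing, make 10⁵ the next dose you try.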